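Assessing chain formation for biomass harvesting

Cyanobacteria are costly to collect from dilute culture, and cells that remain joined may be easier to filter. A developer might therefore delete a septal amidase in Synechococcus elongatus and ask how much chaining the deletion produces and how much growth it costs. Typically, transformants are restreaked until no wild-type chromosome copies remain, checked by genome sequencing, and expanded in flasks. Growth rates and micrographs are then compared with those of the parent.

Measure several independent mutants at the earliest possible passage, and compare each with its own descendants. Cells lacking a separation amidase can regain much of their growth and lose their longest chains in about five passages, with no suppressor evident in the genome. Flask cultures may thus understate both the initial chaining and its cost.

Freeze material at every streak, retaining feeble or sticky colonies. Count segregation streaks as passages and record genotype each time, since remaining wild-type copies can also soften the phenotype. Score plate growth, texture, and chain lengths as you go, using lightly handled wet mounts and including aggregates.

Carry the first fully segregated isolates and the parent through five further passages, or as many as the intended process requires if that is more. Examine early and late stocks together with minimal regrowth, judging each trait separately. Sequence both and complement the deletion, remembering that these checks do not demonstrate stability.

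Where a trait fades, report both states with passage numbers. The earliest best estimates the deletion's effect, while the later describes the propagated strain. Evidence for this adaptation is qualitative and comes from a single other species, so its extent in cyanobacteria has to be measured.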